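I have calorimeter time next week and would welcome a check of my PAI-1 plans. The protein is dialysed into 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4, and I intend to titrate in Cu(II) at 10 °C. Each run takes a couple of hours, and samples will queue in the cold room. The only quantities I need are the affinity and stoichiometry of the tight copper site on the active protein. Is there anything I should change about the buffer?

Keep your buffer and your temperature, and run the titrations as planned. Ammonium sulfate at 250 mM causes trouble when the aim is to inactivate PAI-1 with copper at 37 °C. It suppresses that response, so such assays are run at about 100 mM. You are measuring only binding at the tight site, which retains nanomolar affinity in cold, high-salt buffer. Those conditions also slow latency, which is just what you need during long runs.

Make the copper solution in the final dialysate and match its pH to the sample, since copper can acidify it. Titrate copper into buffer alone to measure the dilution heat, and subtract that from the protein run. Fit the integrated heats for stoichiometry and affinity, checking that enough points fall in the transition to define such tight binding. Test a queued aliquot with tPA to confirm that it remains active.

Report the result as an apparent affinity for this buffer and temperature. It does not tell you how much copper would inactivate the protein.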